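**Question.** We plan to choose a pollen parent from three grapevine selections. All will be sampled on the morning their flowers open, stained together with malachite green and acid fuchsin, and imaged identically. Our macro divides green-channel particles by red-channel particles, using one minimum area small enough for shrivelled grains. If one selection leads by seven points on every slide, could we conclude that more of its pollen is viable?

**Best answer.** Pollen age is the obvious worry, but your sampling matches it. I would look at the macro, which treats every sufficiently large particle as the thing you want. Whenever geometry decides identity, stray material gets the same status. In gel imaging, droplets trapped inside pores are treated as pore walls, so the pores measure too small.

Your error would run upward. Viable pollen of some genotypes bears little fuchsin-positive blobs, probably cytoplasm forced out during staining. They count in green without counting in red. One for every ten viable grains lifts 70% to 77%, repeatably, so your winner might have no advantage.

Recount with two minima before choosing. Leave red low enough to retain aborted grains. Measure viable grains in all three selections and set green just under the smallest. Look at which objects drop out: they should be blobs, never whole grains. Trust the lead only if it survives this recount and hand scoring of each selection.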